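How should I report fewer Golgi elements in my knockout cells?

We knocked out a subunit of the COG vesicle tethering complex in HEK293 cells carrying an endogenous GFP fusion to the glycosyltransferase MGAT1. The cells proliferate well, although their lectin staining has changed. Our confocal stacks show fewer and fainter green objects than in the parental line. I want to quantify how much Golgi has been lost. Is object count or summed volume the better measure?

Images like these arise from two things: the Golgi membrane present and the amount of enzyme held in it. Glycosyltransferases stay in place by being carried backward in vesicles, which COG helps to tether. Without that recycling, they can be displaced and degraded. Cisternae then fall below your threshold while still existing. Both count and volume would inherit this error, and shrinking the tag would not help. Your Golgi may well be altered, but you need a marker outside the impaired pathway to tell how.

Start by listing the defects, here retrograde trafficking and glycosylation. Exclude other glycosylation enzymes and the nucleotide sugar transporters that feed them, since their agreement with MGAT1 would not be independent support.

Next, look for a Golgi protein already tagged successfully in this knockout. Failing that, the peripheral cis-Golgi protein GM130 is a reasonable candidate to test.

Edit both lines in parallel, alongside a locus known to tolerate tagging. Healthy proliferation does not guarantee that a new fusion will be tolerated. If the candidate alone fails, and only in the knockout, choose another. Be wary of rare clones, which may have truncated tags or compensating changes.

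In parental cells, confirm the location against an established cis marker. Then, in both lines, compare it with a late Golgi marker and measure total fluorescence and fluorescence within objects. Interpret counts and volumes only once you know the new marker remains abundant and on the Golgi. Structures that retain it but lack MGAT1 indicate enzyme depletion. Finally, re-express the COG subunit and check that the differences reverse.

Enzyme loss is well established in COG mutants. The warning about tag tolerance is much less certain, as it comes from a single yeast deletion, ecm9Δ. Your parallel edits will show whether it matters for your candidate.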